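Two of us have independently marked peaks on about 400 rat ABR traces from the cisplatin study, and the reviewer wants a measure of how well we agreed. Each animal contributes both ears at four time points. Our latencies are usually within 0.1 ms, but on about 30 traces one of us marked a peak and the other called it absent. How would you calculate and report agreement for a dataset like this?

I would report detection and latency agreement separately, using your original independent marks, with separate results for each wave.

For detection, give the four counts (both present, both absent, and each direction of disagreement), percentage agreement and Cohen's kappa. Thirty disagreements in 400 is about 92.5% agreement. Add positive and negative agreement, because kappa can look poor when absent peaks are rare.

For traces you both marked, give the Bland-Altman mean difference and 95% limits of agreement, plus the percentage within 0.1 ms. Add a two-way random, absolute agreement, single-rater ICC if the reviewer expects a coefficient. Do the same for amplitude if it is an outcome.

Get confidence intervals by resampling whole rats about 2000 times, keeping ears and time points together, because the traces aren't independent.

Check whether the 30 disputes cluster after cisplatin or near threshold, where they could bias the treatment effect. Resolve them by blinded consensus or a third rater, and show whether the conclusions hold with either person's marks.

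You could write: "Two raters independently scored [N] traces from [n] rats, agreeing on peak presence in [x]% (kappa [value, CI]). For jointly identified peaks, the mean latency difference was [x] ms (95% limits of agreement [a] to [b]). Confidence intervals were bootstrapped by animal, and disagreements were resolved by [method]."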